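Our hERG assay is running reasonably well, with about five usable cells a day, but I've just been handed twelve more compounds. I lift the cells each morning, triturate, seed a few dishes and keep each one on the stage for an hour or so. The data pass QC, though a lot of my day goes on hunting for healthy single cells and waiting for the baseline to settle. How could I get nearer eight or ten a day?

I'd tackle the hunting first. Lift cells at 50 to 70% confluence with Accutase, triturate gently and seed many small coverslips sparsely. Take a fresh one every 20 to 30 minutes or after any drug exposure, and lift a second batch at lunchtime. If currents are small, a day at 30°C usually boosts hERG surface expression.

For the baseline, start perfusion and pulsing straight after break-in, include about 5 mM MgATP in the internal and keep it on ice. Move on as soon as your existing stability criterion is met, and abandon cells still drifting after about eight minutes. Pull the next pipette while you wait.

If you aren't already, run three or four cumulative concentrations per cell, each to steady state, with vehicle time controls. That may save more days than extra cells would.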